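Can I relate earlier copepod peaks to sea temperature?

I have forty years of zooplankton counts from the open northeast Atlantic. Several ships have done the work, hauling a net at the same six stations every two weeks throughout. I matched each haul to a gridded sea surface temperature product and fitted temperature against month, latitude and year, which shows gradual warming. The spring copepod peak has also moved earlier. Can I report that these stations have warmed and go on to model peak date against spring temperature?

Yes, go ahead. Temperature trends from ship records can mislead when routes move into colder or warmer water over the decades. That can cancel or exaggerate warming despite latitude and month terms, and it calls for fitting the same model to the sampled cells and the full regional grid.

Your hauls come from the same six stations on an unchanged schedule, so shifting positions cannot have produced your slope. Report it with its interval as warming at those stations, then model peak date against spring temperature, allowing for station differences and correlation between years.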